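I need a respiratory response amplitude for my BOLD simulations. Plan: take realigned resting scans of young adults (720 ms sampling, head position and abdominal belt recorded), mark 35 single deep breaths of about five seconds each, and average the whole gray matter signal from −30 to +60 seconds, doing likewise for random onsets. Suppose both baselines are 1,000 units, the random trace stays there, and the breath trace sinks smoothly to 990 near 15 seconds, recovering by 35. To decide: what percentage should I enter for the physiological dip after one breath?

I'll trace the signal from the lungs onward. A deep breath clears extra carbon dioxide, the arterial level falls, and after a transit and vascular delay the cerebral vessels constrict. Flow drops, deoxyhaemoglobin rises, and gray matter darkens until carbon dioxide recovers. A smooth trough near 15 seconds with recovery by 35 fits that sequence well.

The breath also moves the head, and realignment leaves behind spin-history effects and the field shifts caused by chest expansion. Could those supply the ten units? They should be concentrated in the five seconds of the breath and the few seconds that magnetisation needs to recover. A lasting displacement would tend to give a step, and local gains and losses partly cancel across all gray matter. To change my number materially, motion would have to produce several units of smooth, brain-wide loss ten seconds after the breath ended. That seems unlikely, and I can confirm it by averaging the recorded head position around the same onsets. I wouldn't regress motion out first, since its correlation with breathing could remove real physiology.

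Then comes averaging, where differences in onset marking and response delay could flatten the trough. A second or two of jitter costs little for a response tens of seconds wide, and 720 ms sampling resolves it easily. The matching baselines and flat random trace also give me no drift or offset to subtract.

That leaves (990 − 1,000)/1,000, so I'd enter a dip of 1.0% of baseline, reaching its minimum about 15 seconds after breath onset and recovering by 35 seconds. It is the baseline-to-trough amplitude for an average single deep breath across gray matter, at these scans' field strength and echo time, so I'd scale the negative lobe of the simulated response to −1.0%.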